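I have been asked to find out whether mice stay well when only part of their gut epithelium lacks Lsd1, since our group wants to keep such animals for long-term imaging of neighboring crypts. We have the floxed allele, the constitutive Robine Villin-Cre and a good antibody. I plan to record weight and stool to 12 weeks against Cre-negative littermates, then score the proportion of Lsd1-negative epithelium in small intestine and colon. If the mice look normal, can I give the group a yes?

I should go ahead with this line and accept normal weight and stool as a yes, reported with the deleted fraction I measure.

I would worry if I were trying to show that the epithelium can do without Lsd1 altogether. Complete deletion with Villin-Cre JAX 021504 makes mice gain weight poorly and gives most of them diarrhea, while a driver that leaves patches can produce healthy-looking knockouts. For that question I would need a fully deleting driver, confirmed by staining and compared side by side with ours.

But my question is about losing the gene from part of the epithelium. Mice with a mixture of deleted and undeleted crypts are exactly the animals we intend to keep, and I am claiming nothing about complete loss. A fully deleting line would answer something nobody asked me.

Results differ between labs, so I want the check made in our own colony, and my littermate comparison and staining already provide it. I will set up the cross as planned and report each animal's health next to its percentage of deleted epithelium.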